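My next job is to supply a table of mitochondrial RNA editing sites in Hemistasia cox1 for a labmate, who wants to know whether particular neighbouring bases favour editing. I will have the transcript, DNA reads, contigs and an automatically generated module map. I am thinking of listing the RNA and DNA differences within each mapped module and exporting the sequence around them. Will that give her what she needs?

That could miss the densest clusters. Edits often crowd near junctions, where aligners treat them as mismatches, so the map's apparent mini-modules may really be edited ends. I'll first extend both neighbours of each gap into their flanks, in transcript orientation, allowing genomic A to become G, C to become T, and up to about 50 appended Ts upstream. Since a chance fit would invent sites, I'll require a clear win over many shuffled flanks scored alike. Then I'll add the sites from those extensions, after excluding variants with the DNA reads.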